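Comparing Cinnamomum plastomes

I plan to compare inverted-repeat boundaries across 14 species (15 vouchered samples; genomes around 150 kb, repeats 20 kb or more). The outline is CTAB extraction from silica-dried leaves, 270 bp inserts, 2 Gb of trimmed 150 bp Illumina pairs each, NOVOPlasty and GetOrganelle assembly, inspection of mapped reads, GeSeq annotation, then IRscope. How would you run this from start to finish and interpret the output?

Let's follow the plastid DNA out of the leaf. Cinnamomum mucilage and phenolics can trap it during CTAB extraction, so we use a sorbitol prewash and PVP. Some fragmentation is harmless with 270 bp inserts. Most reads will be nuclear, but if roughly 1–5% are plastid, 2 Gb gives about 130–670-fold coverage, which is ample.

Plastid sequences transferred to the nucleus or mitochondrion travel along too. Could they mislead us? They usually have much lower depth, so they are unlikely to displace the true sequence.

Next, reads from both repeats collapse together in the assembly graph. Could an error here invent an expansion? Random miscalls vanish at this depth, and although our inserts cannot span a repeat, they easily span each junction. A false expansion would have to survive both assemblers and read inspection. Mapped against a reference with one repeat removed, truly duplicated sequence shows about twice single-copy depth, while a false duplication stays at single-copy depth. What we cannot resolve is the relative orientation of the single-copy regions, but both forms naturally coexist and have the same boundaries.

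So we proceed as planned. We assemble with both programs, confirm all four junctions with spanning reads, and standardise the start position and orientation. We annotate consistently in GeSeq, checking ycf1, ycf2 and ndhF by hand before running IRscope. We should expect mostly conserved boundaries with small shifts. An expansion supported by junction reads and depth can be reported as real for that accession, with junction PCR reserved for conflicting evidence.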